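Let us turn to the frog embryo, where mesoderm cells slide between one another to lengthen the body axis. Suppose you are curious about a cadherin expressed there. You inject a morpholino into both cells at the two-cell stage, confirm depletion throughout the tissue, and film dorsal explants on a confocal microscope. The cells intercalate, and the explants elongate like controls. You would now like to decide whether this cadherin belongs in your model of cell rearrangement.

Think of a tug-of-war. Weaken both teams equally and the same side wins. Junctions can behave that way, so your even knockdown may have concealed the cadherin's influence.

To weaken just one team, inject the same morpholino with a tracer into a single dorsal blastomere at a later cleavage stage. Find groups where depleted and untreated cells meet. Now comes the part that decides whether you see anything: sort those groups by who is depleted. Is it the cells parting, the cells meeting, or the cells encircling them? Is it one of a pair or both? Lump these together and the harmless arrangements will mask the harmful ones.

Allow the time a normal exchange takes, then divide failed groups by groups followed in each category. Compare with untreated groups in that explant, evenly depleted explants, and patches given control morpholino.

Excess failure in mixed groups suggests that imposed differences disturb rearrangement. Whether embryos naturally use such differences is another question. This reasoning rests on limited evidence from the fly eye, so let your patches test it in frogs.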